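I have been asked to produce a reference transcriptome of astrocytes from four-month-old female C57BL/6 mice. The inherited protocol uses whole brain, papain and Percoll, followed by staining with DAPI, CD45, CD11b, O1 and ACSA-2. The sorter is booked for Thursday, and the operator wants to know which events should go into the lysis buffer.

I should collect only the ACSA-2-high population, keeping the viability, singlet and exclusion gates. Intermediate events pass those gates too, and taking everything positive would add both neuronal and endothelial RNA. I cannot count on neurons dying during digestion, because their fragments may retain RNA without taking up DAPI. I will ask the operator to display high and intermediate events separately on forward versus side scatter and use their different profiles to place the boundary. Before making libraries, I will check by qPCR that Snap25 and Pecam1 are very low relative to unsorted suspension.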